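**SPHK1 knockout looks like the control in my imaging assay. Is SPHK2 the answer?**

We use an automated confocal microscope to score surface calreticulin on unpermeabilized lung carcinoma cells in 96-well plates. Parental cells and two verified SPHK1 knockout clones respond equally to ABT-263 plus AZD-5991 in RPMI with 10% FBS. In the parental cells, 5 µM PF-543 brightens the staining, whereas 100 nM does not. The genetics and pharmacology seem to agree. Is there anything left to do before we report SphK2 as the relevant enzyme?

**Accepted answer**

This pattern can arise when cells get sphingosine-1-phosphate (S1P) from two places, their own kinases and the serum around them. Deleting SPHK1 and giving nanomolar PF-543 both leave the serum supply intact, free to activate receptors or enter cells. Your two negative results could thus share one cause, and the nonselective 5 µM dose cannot identify SphK2.

The essential fix is to image both the clones and the drug-treated cells in delipidated serum.

1. Grow all three lines in complete medium for 24 hours. Wash the wells, then use 5% delipidated FBS for half and 5% untreated FBS for the rest, ideally from one lot.
2. Set the mimetics below their maximal effect in each serum. Around 0.25 µM ABT-263 with 0.125 µM AZD-5991 is a starting point after delipidation, which may make cells more responsive.
3. Lay out a PF-543 gradient centered on 100 nM, including vehicle wells, with and without mimetics. Incubate for 20–24 hours and image at fixed settings.
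4. For each line and serum, divide per-cell intensity with both treatments by intensity with mimetics only. Compare the stimulated knockouts with stimulated parental cells in the same serum too.
5. Include delipidated wells supplemented with albumin-bound S1P, matched to the concentration you measure in the untreated-serum medium.

If 100 nM now enhances parental staining and the knockouts also stain more strongly, losing SphK1 activity is probably sufficient in that medium. Re-expressing SphK1 should bring the knockout signal down. If only micromolar drug works despite lipid removal and confirmed SphK1 inhibition, pursue SphK2 or off-target effects. Micromolar ABC294640 will not settle that, since it also acts on SphK1.

Keep step 5, because masking has only indirect support from one cell line, and delipidation affects other lipids and possibly free drug. Reversal by S1P would support the explanation in your cells. Even then, low doses might fail in S1P-rich surroundings in an animal.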